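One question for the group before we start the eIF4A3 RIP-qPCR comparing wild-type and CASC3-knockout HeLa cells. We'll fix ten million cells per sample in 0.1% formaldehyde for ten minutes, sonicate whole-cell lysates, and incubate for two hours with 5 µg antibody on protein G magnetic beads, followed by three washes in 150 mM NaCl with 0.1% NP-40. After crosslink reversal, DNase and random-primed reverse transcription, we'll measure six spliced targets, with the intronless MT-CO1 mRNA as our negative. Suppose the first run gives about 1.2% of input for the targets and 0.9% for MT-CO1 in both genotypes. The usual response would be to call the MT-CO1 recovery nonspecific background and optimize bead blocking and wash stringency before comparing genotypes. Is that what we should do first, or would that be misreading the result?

MT-CO1 is a useful negative for more than its lack of introns. It is made and translated inside mitochondria, away from eIF4A3, so its recovery is very unlikely to reflect binding in living cells. Its abundance is no excuse either, because percent input already accounts for that. Your targets are only about 1.3-fold above an RNA that should barely come down.

Could something make that comparison misleading? Sonication opens mitochondria, so free eIF4A3 could meet MT-CO1 during the two-hour incubation. But its stable grip on RNA depends on a junction complex normally assembled during splicing, and any looser association formed in the lysate is still background that stronger washes should reduce. Sonication also releases mitochondrial DNA, which an intronless amplicon cannot distinguish from cDNA. Your DNase step should handle that, although the high copy number makes it worth verifying.

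Formaldehyde could mask the epitope or trap RNA in sticky aggregates, but 0.1% for ten minutes is mild. Light fixation also leaves many complexes uncrosslinked, so could harsher washing strip the real signal? Assembled junction complexes are quite salt resistant, which gives you room to try. Meanwhile, the beads and antibody offer plenty of surface for RNA and membrane fragments, and three washes in 150 mM NaCl with 0.1% NP-40 are gentle. Ordinary carryover fits well.

Nor does the match between genotypes point to hidden biology. The core complex can assemble without CASC3, so similar target recovery is plausible, but with this much background you could easily miss a real difference.

I am fairly confident that the usual reading is right. Treat MT-CO1 as background and optimize blocking and washes on wild-type lysate first, trying roughly 300 to 500 mM NaCl with more detergent. Include a matched IgG pulldown to see whether recovery depends on your antibody, and a no-RT reaction to exclude residual DNA. Compare genotypes once the spliced targets stand severalfold above both MT-CO1 and IgG.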